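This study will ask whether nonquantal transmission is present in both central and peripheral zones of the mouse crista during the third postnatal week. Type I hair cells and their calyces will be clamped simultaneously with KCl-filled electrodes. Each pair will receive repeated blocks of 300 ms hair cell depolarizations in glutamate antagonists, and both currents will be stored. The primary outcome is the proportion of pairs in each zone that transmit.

The natural first choice is to score any graded, time-locked calyx current as positive. However, an unsealed hair cell electrode releases K+ during depolarization and can satisfy that rule, making the zone that is harder to patch appear better coupled.

Eligibility will therefore depend chiefly on each block's unsubtracted presynaptic current. We will require membrane capacitance transients during ±10 mV steps around −100 mV, nonlinear activation with tails, and a holding voltage-to-current ratio exceeding approximately 100 MΩ. An offset-corrected current-voltage relation that is straight and crosses the origin will denote failure.

As secondary evidence of artifact, we will flag symmetric calyx on and off jumps. Every block will also include a +10 mV calyx step, and we will flag slow time constants lying within about 10% of the evoked value.

Failed or unverifiable blocks will count as neither positive nor negative. Proportions will use validated pairs only, with exclusions reported by zone. Because these provisional thresholds may miss partial failures, doubtful blocks will be compared with that pair's earliest recording.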